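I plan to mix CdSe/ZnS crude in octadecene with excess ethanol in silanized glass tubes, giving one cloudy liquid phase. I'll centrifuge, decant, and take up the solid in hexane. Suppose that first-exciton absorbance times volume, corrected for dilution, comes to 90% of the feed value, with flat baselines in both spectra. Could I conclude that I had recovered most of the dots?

Best answer: The familiar worry is that scattering inflates absorbance, but your flat baselines would answer that.

You are also dissolving the particles' carrier liquid next to a hydrophobic surface. That causes losses when collection relies on the carrier wetting the surface. In a silanized bead column, for instance, ethanol removes oil that holds the dots, and the loose agglomerates can be swept away.

But you are centrifuging. Agglomerates sediment because they are denser than the liquid, whether or not they adhere to glass, and dissolving the oil is just what lets you pour it off. So yes, that result would mean about 90% recovery. Go ahead with ethanol, and calculate it as you describe.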